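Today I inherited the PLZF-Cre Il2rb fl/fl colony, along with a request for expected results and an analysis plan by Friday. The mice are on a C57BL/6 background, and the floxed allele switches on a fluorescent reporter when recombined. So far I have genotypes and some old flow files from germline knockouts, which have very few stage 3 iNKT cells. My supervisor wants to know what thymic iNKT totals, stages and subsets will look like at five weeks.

It is tempting to copy the germline phenotype, because PLZF appears just after positive selection. But what matters is when CD122 protein goes. With this driver, Il2rb excision is rare at stage 0, builds through stage 3 and never finishes, and even deleted cells keep some receptor. I will therefore predict roughly control-level totals, stages and subsets, with lower CD122 and Bcl-2 in deleted cells. That expectation rests on one driver and one floxed allele, so I need a pilot in ours.

1. I will record the reporter-positive fraction separately at stages 0, 1, 2 and 3. Pooling would let the abundant mature cells hide poor early deletion.

2. At each stage I will calculate remaining CD122 from fluorescence intensities as (deleted − background) / (stage-matched control − background). This is the deciding measurement. I will switch to predicting a severe defect only if most cells lose the receptor before the transition to stage 3.

3. Within each thymus, I will compare reporter-positive and reporter-negative cells. A deleted share that shrinks with maturity suggests that escapees are favoured, whereas a growing share suggests continuing, tolerated excision.

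4. I will stain for Bcl-2, remembering that it can drop without cells disappearing, possibly because Bcl-xL sustains them. STAT5 phosphorylation after IL-15 stimulation can test whether the leftover receptor signals.

5. I will run germline knockouts alongside at four to six weeks, to limit the effects of autoimmunity, and confirm that their conventional thymocytes develop normally. All three subsets should fall in number there, even as NKT2 and NKT17 percentages rise. That alone will not prove a cell-intrinsic role.

If the conditional mice look normal, I will report that the cells tolerate the loss we achieved. With protein still present, I cannot tell continued signalling from a requirement that has already passed.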